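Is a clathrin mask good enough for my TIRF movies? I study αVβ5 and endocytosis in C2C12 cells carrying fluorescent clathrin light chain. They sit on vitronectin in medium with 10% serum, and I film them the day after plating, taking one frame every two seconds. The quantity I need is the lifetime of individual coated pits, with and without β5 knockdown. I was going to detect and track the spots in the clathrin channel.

Yes, that will work. Clathrin masks mislead people who use them to outline large αVβ5 networks, because most of a network has no clathrin. Those people need integrin plus stonin1, and usually fibrillar collagen I if they want networks within three days. You are timing coated pits, so clathrin labels the very object you care about, and your experiment does not depend on networks forming. Keep your coating and your channel.

Detect diffraction-limited spots in each frame and link them into tracks, allowing brief gaps so that one dim frame does not split a pit in two. Calculate lifetime as the time between first and last detection. Flag tracks that touch the beginning or end of the movie, since their full duration is unknown, and film for long enough that these are a minority. Put large, persistent patches in a category of their own.

Use the same illumination and tracking settings for both groups, confirm the knockdown, and choose cells with similar clathrin expression. Then compare lifetime distributions across independent experiments, rather than treating every pit as a replicate.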